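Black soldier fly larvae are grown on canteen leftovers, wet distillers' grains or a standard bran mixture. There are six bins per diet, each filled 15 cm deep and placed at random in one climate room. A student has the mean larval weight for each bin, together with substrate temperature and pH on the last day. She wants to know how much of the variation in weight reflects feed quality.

Start from how a final weight arises. It accumulates from each day's growth, which depends on both food and temperature. Temperature in turn depends on the food, because a deep bin traps metabolic heat. Microbial heating can come early, whereas larval heating builds later. Two diets can thus stand more than 20 °C apart midway and meet at the end. The last reading cannot reconstruct that path, so her data leave both explanations open.

The path must therefore be measured. From setup, record each bin's core temperature, pH and sampled larval weight daily. Because larvae can move, check the edges and where they gather too.

Growth compounds, so its daily percentage rate is 100 × ln(W₂/W₁)/d, for weights taken d days apart. Plot it beside temperature and pH, looking for slowdowns around peaks. Since readings recur within bins, test diet by time using repeated measures.

Finally, if only one diet heats, diet and heat vary together, and regression cannot reliably untangle them. She must report their combined effect or compare otherwise identical cooled and uncooled bins of every diet.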